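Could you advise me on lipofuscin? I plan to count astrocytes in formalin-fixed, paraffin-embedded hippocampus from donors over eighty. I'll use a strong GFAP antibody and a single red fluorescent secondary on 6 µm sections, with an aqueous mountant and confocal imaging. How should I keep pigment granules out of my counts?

With only one dye, you can forget the usual concern about bleed-through between labels.

Your job does resemble a troublesome one, since a chemical that darkens background can darken a label that is already attached. Copper sulfate given after staining can do this badly in millimeter-thick, solvent-cleared blocks, probably through an effect on the fluorophores. Labs disagree on that, so people clearing blocks should treat before the antibodies and check the outcome on matched pieces.

That concern comes from thick, cleared tissue, however, and you have 6 µm sections. In those, quenching after staining is established practice and the loss is modest, which a strong GFAP stain can afford.

Use the ordinary order. Finish the primary and secondary incubations, wash, and apply copper sulfate in 50 mM ammonium acetate, pH 5, at the strength and time given in a standard section protocol. Then rinse, mount and count.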